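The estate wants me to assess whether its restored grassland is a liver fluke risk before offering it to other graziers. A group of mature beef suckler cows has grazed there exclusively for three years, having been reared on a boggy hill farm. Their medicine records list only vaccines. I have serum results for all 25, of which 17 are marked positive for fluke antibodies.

These cows may be telling me about the hill farm. Nobody treated them, and infection acquired young can apparently leave many cattle seropositive years afterwards. That evidence is limited and comes from dairy herds, so I should check it here.

I'll obtain the antibody readings and order coproantigen tests and egg counts. Middling readings with little shedding would fit old infection, whereas high readings with strong antigen and several shedders would point towards fresh intake. The eight negatives matter most. If their faeces are negative too, I'll bleed them before and after next season. Seroconversion would implicate the grassland.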